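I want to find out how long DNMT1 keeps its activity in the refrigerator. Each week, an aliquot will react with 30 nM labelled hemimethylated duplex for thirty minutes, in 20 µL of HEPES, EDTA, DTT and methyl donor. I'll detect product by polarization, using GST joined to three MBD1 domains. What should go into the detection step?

Start from the fact that your sensor is several binders strung together. That arrangement boosts signal, but it can also amplify ordinary electrostatic stickiness until the sensor binds with or without its proper cue. Unreacted duplex has all the phosphates that product has, so it too could read high. An aliquot that had died in storage would then seem as good as a fresh one.

Physiological saline may not prevent this. At 150 mM NaCl, tandem MBD1 can have virtually no preference for methylation, probably owing to that stickiness. Aim for final concentrations of 400 mM NaCl and 1.5 µM reader.

Keep the reaction free of NaCl, which inhibits DNMT1. Then add 20 µL of 3 µM reader in 800 mM NaCl, keeping HEPES at 20 mM, pH 7.4, and EDTA and DTT at 0.5 mM each. Read after 10–15 minutes.

Other groups get varying results, so verify this before the first time point. Titrate substrate and fully methylated standard to several micromolar reader, from 150 to at least 400 mM salt, and fix conditions that separate them well for the whole series.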